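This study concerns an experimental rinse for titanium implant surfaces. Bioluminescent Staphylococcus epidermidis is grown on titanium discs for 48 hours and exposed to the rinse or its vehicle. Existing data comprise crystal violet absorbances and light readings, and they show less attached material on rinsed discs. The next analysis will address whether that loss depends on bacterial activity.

Sodium azide will first be titrated from 0.5% to 10% (w/v) with kinetic luminescence readings, because preservative doses may leave biofilms responsive. The benchmark of 6% for 2 hours applies to Salmonella in dilute broth and is unverified here. We will adopt the lowest dose giving sustained background signal with biomass preserved. Pretreated discs will receive rinse or vehicle, with azide either continued or withdrawn. Dependence on activity will be inferred only if loss is blocked and then restored by withdrawal. Acute toxicity requires fume hood weighing and washing before acidic steps.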